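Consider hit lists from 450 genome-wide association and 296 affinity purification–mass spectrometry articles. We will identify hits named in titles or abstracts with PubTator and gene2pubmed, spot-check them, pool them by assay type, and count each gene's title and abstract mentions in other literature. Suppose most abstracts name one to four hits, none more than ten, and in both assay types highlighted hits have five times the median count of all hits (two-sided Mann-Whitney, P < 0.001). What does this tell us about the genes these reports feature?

I first wonder whether a few abstracts crowded with famous genes could drive this, since pooling gives them more weight. But none names more than ten, and most name one to four. With hundreds of articles per assay, I would expect very roughly several hundred to a thousand highlighted entries in each pool. Even ten maximal abstracts would supply only a hundred, and moving a median fivefold would take a substantial share of the pool. That explanation doesn't hold up well.

Next I consider whether the text mining finds familiar genes more easily. It may miss some obscure symbols, but it would have to lose a large fraction of them to create this gap, and the spot checks should reveal failure on that scale. In the purification studies, baits could also raise the highlighted counts if they are listed as hits. They are worth excluding, but they cannot explain the same result in association studies.

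The comparison group is appropriate, too. Because it consists of the reported hits, any tendency of the assays to find well-studied genes is already in the baseline. Including highlighted genes among all hits only narrows the contrast.

I conclude that, in both assay types, the genes featured in titles and abstracts are substantially better studied than the hits as a whole, with about five times the median literature mentions. Less-studied genes are being found but are underrepresented in what gets featured. This establishes the pattern of emphasis, though it doesn't separate familiarity itself from reasons such as stronger evidence or easier interpretation.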